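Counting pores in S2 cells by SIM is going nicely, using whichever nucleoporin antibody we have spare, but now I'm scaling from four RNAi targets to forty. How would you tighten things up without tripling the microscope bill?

Standardise on one antibody first, since different ones give different counts, then screen lightly and replicate the hits.

1. Buy one lot of your best performer (mAb414 is a common choice), titrate and aliquot it.
2. Keep cell density, dsRNA dose, timing and fixation constant, using multiwell 1.5H glass chambers.
3. Include lacZ dsRNA and a known pore-reducing knockdown in every batch.
4. Check staining on a cheap widefield before booking SIM.
5. Image about 20 nuclei per target in two independent knockdowns, using short stacks of the bottom surface to measure density. Process offline with fixed settings.
6. Confirm the best five or so with full stacks, three replicates, a non-overlapping dsRNA and qPCR.

Record nuclear size and DAPI intensity too, because cell cycle arrest can masquerade as a hit.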